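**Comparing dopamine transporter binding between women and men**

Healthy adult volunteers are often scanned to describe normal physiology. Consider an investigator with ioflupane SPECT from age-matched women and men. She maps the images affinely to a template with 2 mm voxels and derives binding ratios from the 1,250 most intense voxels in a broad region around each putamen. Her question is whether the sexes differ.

She should first let the count vary as **round(1250 × DET^0.6)**, where DET is the absolute determinant of each native-to-template affine transform in millimeters. Striatal volume rises only as about intracranial volume^0.4, so women, whose heads average smaller, have larger striata once registered. An unchanging count selects only their most intense core and can manufacture a female advantage. Scaling removes much of this artifact, but the exponent is approximate and derives from older adults. Before attributing a remaining difference to biology, she should check for residual dependence on DET within each sex.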